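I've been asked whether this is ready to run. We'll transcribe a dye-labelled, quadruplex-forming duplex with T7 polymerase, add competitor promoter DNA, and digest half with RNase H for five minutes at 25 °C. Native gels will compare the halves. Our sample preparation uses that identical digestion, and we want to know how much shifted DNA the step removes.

Fresh transcription during digestion is the obvious worry, but the competitor takes care of that.

I'm measuring by disappearance, though, so anything unresponsive goes uncounted. That spoils a total whenever some forms escape detection. An antiserum can likewise miss a protein carrying a fatty acid, possibly because its binding site is masked.

Here, R-loops with a stable quadruplex in the displaced strand might partly survive, especially if its loops are short. Labs disagree about this, so for an R-loop total I'd check resistance, verify both shifted bands and count them undigested.

But the quantity requested is what this digestion removes. Any survivor here would also survive our preparation, and is correctly excluded. I'll run it as written, subtract the shifted lane fractions, and report the difference as material removed.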